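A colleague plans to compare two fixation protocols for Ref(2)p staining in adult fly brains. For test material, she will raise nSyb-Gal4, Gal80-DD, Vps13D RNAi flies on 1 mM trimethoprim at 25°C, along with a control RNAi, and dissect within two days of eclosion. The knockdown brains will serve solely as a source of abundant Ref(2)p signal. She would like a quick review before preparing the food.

The rearing suits the job. These conditions cause trouble when someone concludes that a defect began in adulthood. Trimethoprim at 25°C leaves Gal4 substantially active during development, so the flies eclose with neurons that are already damaged. An adult-onset experiment would call for 1 mM trimethoprim at 18°C until eclosion, with early cellular and climbing checks.

Here, the brains are only material for comparing fixatives. Ref(2)p that accumulated before eclosion serves as well as Ref(2)p that accumulated afterward, and nothing she concludes depends on its timing. Cooling would roughly double her wait without improving the comparison.

What she needs from the drug is to get the knockdown flies past pupal lethality, and it does that at 25°C, where nearly all of them eclose. The adults survive only about a week, but her dissections fall comfortably within that time.

She should set up the crosses at 25°C, divide the brains of each genotype between the two protocols, and adopt whichever gives clearer puncta over background at matched imaging settings.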